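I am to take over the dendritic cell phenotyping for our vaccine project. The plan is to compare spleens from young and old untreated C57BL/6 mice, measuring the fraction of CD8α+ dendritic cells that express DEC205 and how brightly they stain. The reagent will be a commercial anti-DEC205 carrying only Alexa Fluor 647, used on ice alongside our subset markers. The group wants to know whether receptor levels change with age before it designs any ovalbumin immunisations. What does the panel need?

My first thought is whether I can read anti-DEC205 fluorescence as DEC205. That reading fails when the antibody is chemically coupled to OVA257–264, because the peptide gives it another way to bind mouse splenic dendritic cells, even in the cold. Attached phosphorothioate CpG adds a further way. With those reagents I would need competition tubes and an isotype loaded with the same cargo.

My antibody carries a dye and nothing else. There is no peptide or oligonucleotide on it, and the later immunisations have no bearing on what is in this vial. Ordinary staining controls will do, so here is my sequence.

1. I'll titrate the antibody on spare splenocytes, choose a concentration that separates positive from negative cells well, and keep to one lot.
2. I'll process young and old spleens together, with identical digestion and equal cell numbers per tube, so that handling doesn't track with age.
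3. I'll block Fc receptors, then stain on ice for CD11c, MHC class II, CD8α and DEC205, with a viability dye included.
4. I'll prepare unstained cells and single-colour compensation controls. Each age group also gets a tube lacking only anti-DEC205, since background fluorescence could differ between them.
5. After washing, I'll acquire everything at the same settings and gate live, single dendritic cells before splitting them by CD8α.
6. For each mouse, I'll record the percentage positive and the median fluorescence in both subsets, expecting most of the signal in the CD8α+ population.

The mouse will be my unit for the age comparison, and I'll interpret differences in staining as differences in surface DEC205. I'm booking the cytometer and running the standard panel.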